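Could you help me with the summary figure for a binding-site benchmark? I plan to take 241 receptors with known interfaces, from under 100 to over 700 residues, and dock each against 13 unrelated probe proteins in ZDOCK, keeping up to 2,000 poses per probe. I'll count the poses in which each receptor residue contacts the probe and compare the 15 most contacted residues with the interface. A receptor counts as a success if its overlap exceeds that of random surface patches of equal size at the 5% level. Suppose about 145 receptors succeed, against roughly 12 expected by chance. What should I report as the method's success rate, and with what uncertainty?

ZDOCK was developed on mostly soluble, folded proteins, and relies on their behaving roughly as rigid bodies with complementary surfaces. Ordinary structured receptors meet that requirement. Your probes are not true partners, but you only need them to favour sticky regions, and random patches are a sensible comparison because contact counts cluster spatially.

I did wonder whether 2,000 poses per probe is too sparse. However, that gives up to 26,000 poses per receptor, each touching perhaps a few dozen residues. Even on a 700-residue protein, a typical surface residue should collect very roughly a thousand contacts, and the leaders considerably more. Poses are correlated, but noise should mainly swap residues around rank 15, often for neighbours in the same patch. Shifting the rate beyond its uncertainty would take a net change of about 15 receptors, which seems unlikely from any reasonable cutoff.

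The size range also deserves thought. On a small receptor, random patches often hit the interface, making significance harder to reach, while a large receptor offers more competing sites. Each receptor has its own null, though, so this affects which ones succeed without inflating the chance rate or invalidating the overall proportion.

Finally, close homologues would reduce the effective sample size. Even halving it would only widen the interval from about six to nine percentage points either way, leaving you far above chance.

I would report 145 of 241, or 60%, with a 95% Wilson interval of 54 to 66%, and draw the 5% chance level (about 12 receptors) alongside it without subtracting it. If the set contains many relatives, bootstrap by family for the interval. In the caption, define success as significant overlap of the top 15 residues with the known interface, and state the probe count, pose cutoff and whether the receptor structures were bound or unbound.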